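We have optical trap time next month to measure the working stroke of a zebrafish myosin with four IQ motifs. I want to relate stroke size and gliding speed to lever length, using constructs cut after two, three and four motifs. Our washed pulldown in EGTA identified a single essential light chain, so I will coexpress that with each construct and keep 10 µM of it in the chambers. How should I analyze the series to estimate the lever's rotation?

Establish what occupies the lever first, because your analysis assumes that every motif adds a rigid segment. Washing preserves the slowest-dissociating partner. Calmodulin could fill most sites on the working motor in EGTA and still be missing from your eluate. Bare motifs would make the lever floppy, and 10 µM essential chain might occupy sites where it works poorly.

1. Repeat the pulldown in 1 mM calcium alongside 1 mM EGTA, with IQ-deleted controls. Test calmodulin whatever appears.
2. Coexpress both chains, and purify with free calmodulin present.
3. In EGTA gliding assays, titrate calmodulin over 0–10 µM, then the essential chain, then both. If calmodulin raises speed and extra essential chain lowers it again, supply the essential chain only by coexpression. Keep saturating calmodulin in the trap chambers, without calcium.
4. Check each construct's occupancy from its mass and its light-chain ratio after actin cosedimentation. Fully occupied motors that ignore add-back need no supplement.

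Then fit stroke against lever length. For a rigid lever swinging symmetrically through an angle θ, the slope is approximately 2 sin(θ/2).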